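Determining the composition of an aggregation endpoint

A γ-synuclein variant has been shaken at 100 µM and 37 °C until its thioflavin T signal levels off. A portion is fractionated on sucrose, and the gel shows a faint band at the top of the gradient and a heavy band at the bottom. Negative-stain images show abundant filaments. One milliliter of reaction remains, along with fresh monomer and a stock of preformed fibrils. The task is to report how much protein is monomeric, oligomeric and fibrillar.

The heavy band cannot yet be assigned to fibrils. Dense oligomers can also reach 50% sucrose, and images do not reveal how mass is shared between the two. A brief spin in plain buffer distinguishes them because it pellets fibrils while leaving these oligomers suspended. The resulting supernatant still mixes oligomers with monomer, so the gradient is applied second.

**Remove and measure the fibrils.** Resuspend the reaction by pipetting, never by sonication. Set aside enough for a total-protein measurement and a comparison gradient. Centrifuge 400 µL, with no sucrose, at 100,000g for 30 minutes. Withdraw the supernatant and assay it beside the unspun material by HPLC or densitometry. Divide its concentration by the total to obtain s.

**Resolve the soluble protein.** Without delay, layer the supernatant over 10–50% sucrose steps and centrifuge at 113,000g for 4 hours. Include parallel gradients of unspun reaction, monomer and fibrils. Measure every fraction, including the bottom, by SDS-PAGE with correction for volume. The monomer standard defines the monomer zone, usually 10% sucrose or less, and the proportion of recovered protein there is m. Everything deeper counts as oligomer, even at 40–50%.

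**Calculate the composition.**

- Fibril % = 100 × (1 − s).
- Monomer % = 100 × s × m.
- Oligomer % = 100 × s × (1 − m).

**Verify the separation.** These values always total 100, so compare recovered and loaded protein separately. Examine bottom fractions from the spun and unspun samples by negative staining. Short fibrils in the former call for a longer first spin, verified with the fibril standard. A pellet that is not clearly fibrillar is reported as pelletable material.

The categories are operational, and small or unstable oligomers may appear as monomer. Evidence for concealed dense oligomers rests largely on one variant, and close relatives can differ. Test each sample, and apply no fixed correction.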